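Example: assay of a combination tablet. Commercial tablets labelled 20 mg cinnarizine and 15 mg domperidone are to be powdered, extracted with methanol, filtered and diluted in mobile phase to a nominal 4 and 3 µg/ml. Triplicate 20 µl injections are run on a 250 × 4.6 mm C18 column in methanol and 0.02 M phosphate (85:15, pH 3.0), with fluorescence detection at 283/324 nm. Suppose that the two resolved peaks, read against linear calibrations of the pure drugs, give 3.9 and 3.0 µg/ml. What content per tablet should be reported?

The calculation assumes that each drug reaches the detector completely and fluoresces as it does in the standard, so it is worth following what the tablet meets on the way.

Methanol extracts some excipients along with the drugs, and these could add to or quench a peak. However, starch, cellulose and talc stay largely on the filter, while lactose, stearate and povidone have negligible absorbance or fluorescence at these wavelengths and dilutions. Taking 20 mg to 4 µg/ml is equivalent to dissolving a tablet in five litres, so even a few hundred milligrams of excipient would give only tens of µg/ml before separation. A bias of a few percent would require an appreciably fluorescent or strongly absorbing ingredient eluting exactly with a drug. That is unlikely for ordinary tablets with two resolved peaks.

The filter, glassware and undissolved powder could also retain drug, particularly cinnarizine, which is lipophilic and poorly soluble in neutral water. Here, though, it is filtered in methanol at the concentrated stage and then diluted in acidic 85% methanol. Both conditions keep it dissolved and discourage adsorption, and a reasonable extraction volume will dissolve the domperidone too. Recoveries this close to nominal give no hint of a meaningful loss.

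The phosphate buffer sets the protonation of both bases, and this, together with the methanol, affects their fluorescence yields. Standards and samples reach the detector in the same mobile phase, however, so that effect cancels in the calibration.

The results can be converted directly. Cinnarizine is 20 × 3.9/4.0, or 19.5 mg per tablet (97.5% of label), and domperidone is 15 × 3.0/3.0, or 15.0 mg per tablet (100% of label). Report these as average contents, with both within the customary 95 to 105% range.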